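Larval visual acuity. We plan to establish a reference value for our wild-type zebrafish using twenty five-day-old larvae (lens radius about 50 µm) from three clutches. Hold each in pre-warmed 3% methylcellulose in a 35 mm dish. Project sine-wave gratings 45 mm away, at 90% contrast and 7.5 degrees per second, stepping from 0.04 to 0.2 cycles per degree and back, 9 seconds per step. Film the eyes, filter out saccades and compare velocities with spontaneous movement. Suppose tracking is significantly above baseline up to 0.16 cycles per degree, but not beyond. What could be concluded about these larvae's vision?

I'm picturing a larva transferred into warm, viscous methylcellulose, unable to swim but free to move its eyes. At five days it gets much of its oxygen through its skin, so restraint doesn't suffocate it. With steps of nine seconds, the whole sequence probably takes only a few minutes. Provided the medium is near 28 °C and the larva settles briefly, I expect it to remain responsive.

Could it tire or habituate before the finest gratings arrive? It would have to stop tracking within roughly a minute or two, which is unlikely for this robust reflex. The return sweep also tests this directly, since tracking should reappear as the stripes widen. Nor is flicker a plausible limit: at 7.5 degrees per second, the finest grating passes at only 1.5 Hz.

I also wonder whether the cutoff is reasonable for such a small eye. A 50 µm lens radius implies a focal length of roughly 120 µm, so one cycle at 0.16 cycles per degree covers about 13 µm of retina. That is a few cone spacings, approaching the sampling limit without exceeding it.

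I'd conclude that these larvae have an optokinetic acuity of about 0.16 cycles per degree, resolving a period of about 6.3 degrees, or stripes about 3.1 degrees wide. The detection threshold lies between that value and the next step tested. This is a sound wild-type reference at this age, contrast, speed and illumination, although weaker tracking of finer patterns could escape detection.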